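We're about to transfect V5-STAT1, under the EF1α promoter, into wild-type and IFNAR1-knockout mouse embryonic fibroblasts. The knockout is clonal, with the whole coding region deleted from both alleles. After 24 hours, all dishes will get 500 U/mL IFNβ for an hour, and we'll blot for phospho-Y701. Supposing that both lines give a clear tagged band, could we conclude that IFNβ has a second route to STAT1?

A leaky knockout would be the usual first thought, but a clone with no coding region can't make residual receptor.

What troubles me is that every dish receives two interventions, a stimulus and a large supply of its downstream target, and you would credit the result to the first. Sheer abundance can sometimes get a target modified. Your V5-STAT1 might already be phosphorylated before the IFNβ goes in, in which case you'd be proposing a new pathway for a band that the cytokine never caused.

That is a real possibility in these cells, where transiently overexpressed STAT1 can become phosphorylated on Y701 independently of IFNAR1. Interferon provoked by the plasmid DNA can't fully account for it. It isn't universal, since tagged STAT1 can track signaling faithfully in human U3A and Huh-7 replicon cells, and the discrepancy remains unexplained. Your band would establish only that a kinase can reach STAT1.

Add an untreated partner for every dish, and include untransfected and empty-vector cultures of each line. Score tagged and endogenous STAT1 separately, dividing phospho-Y701 by total and then treated by untreated. A knockout value near one would mean that IFNβ adds nothing detectable, however dark the band. Entertain a second route only if IFNβ reproducibly raises phosphorylation of endogenous STAT1 in untransfected knockout cells.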